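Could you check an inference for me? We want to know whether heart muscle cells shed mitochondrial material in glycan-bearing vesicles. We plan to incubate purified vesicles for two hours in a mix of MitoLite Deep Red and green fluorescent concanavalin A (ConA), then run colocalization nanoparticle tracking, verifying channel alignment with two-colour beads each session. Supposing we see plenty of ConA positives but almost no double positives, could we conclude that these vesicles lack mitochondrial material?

Misaligned channels are the usual suspect when colocalization is missing, but your beads cover that. I am more concerned that the conclusion rests on one label's silence in the presence of another. Probes crowded onto a small particle need not behave independently, whatever their targets, and a suppressed label looks exactly like an absent target.

Here the silent label would be MitoLite, and co-incubation with ConA can all but erase it, even where about a fifth of particles would stain with MitoLite alone. ConA may block access or quench the dye; the mechanism is unproven. Your supposed result could therefore arise whether or not the vesicles carry mitochondrial material, and you might dismiss a real route of export.

To make a negative informative, apply MitoLite first and check each channel against its single stain. Give 10 µL of vesicles, at about 1 × 10¹⁰ particles/mL, 1 µL of titrated MitoLite. Try an hour in darkness at room temperature, then add 1 µL of ConA without washing. At about two hours overall, dilute to 1 mL with PBS and measure. For each colour, divide the positive fraction in this tube by that in a single-stained aliquot with matching volume, concentration and exposure. Some loss can persist, so interpret scarce double positives only if both ratios are near one. Otherwise, try delaying ConA further or using less.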